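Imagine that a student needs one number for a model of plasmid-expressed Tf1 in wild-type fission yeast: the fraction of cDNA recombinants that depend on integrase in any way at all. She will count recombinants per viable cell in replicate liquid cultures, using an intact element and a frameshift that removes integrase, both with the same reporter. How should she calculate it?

Use 1 − F/W, where W is the intact element's frequency and F is the frameshift's.

Let B represent recombinants arising without integrase and D those requiring it. Then W = B + D and F = B, giving D/W = 1 − F/W. In this system, expect about one-half.

The frameshift misleads when it stands for loss of catalysis alone, since Tf1 with stable, dead integrase keeps about two-thirds of normal recombination here. Her D includes every contribution of the protein, so complete removal is the right comparison. She should proceed with her two constructs.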